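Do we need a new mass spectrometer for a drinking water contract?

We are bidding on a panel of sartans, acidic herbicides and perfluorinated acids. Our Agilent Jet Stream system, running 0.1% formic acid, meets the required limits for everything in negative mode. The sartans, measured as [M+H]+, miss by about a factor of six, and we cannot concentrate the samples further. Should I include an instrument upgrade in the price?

Try replacing the formic acid with 1 mM ammonium fluoride before budgeting for hardware. On Jet Stream, most sartans can gain roughly tenfold in positive mode, enough to close a gap that doubling or tripling would not. The benefit is class-specific, so expect your herbicides and perfluorinated acids to change only 20–40%.

The evidence is limited, so compare mean areas from replicate, unsaturated standards under each additive, flushing between them. Bid on your existing instrument if every compound's weaker transition reaches a signal-to-noise ratio of 10 at the required level in real extracts.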